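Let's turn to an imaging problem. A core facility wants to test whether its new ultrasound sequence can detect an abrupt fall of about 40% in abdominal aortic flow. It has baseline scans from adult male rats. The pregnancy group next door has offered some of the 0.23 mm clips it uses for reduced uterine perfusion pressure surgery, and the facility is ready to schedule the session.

Those clips would probably give you a nearly closed aorta. People quote 40% for the usual 0.20–0.23 mm gaps, but in pregnant rats, 0.23 mm immediately removes around 85% of aortic flow. For 35–40%, try 0.43 mm first. That estimate is lightly supported and may not transfer to males, so put a transit-time probe downstream in pilot animals. Holding anesthesia steady, record ten minutes unclipped and five clipped. Divide clipped flow by baseline, subtract from one, and multiply by a hundred. If you overshoot, widen a little. If you undershoot, tighten.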